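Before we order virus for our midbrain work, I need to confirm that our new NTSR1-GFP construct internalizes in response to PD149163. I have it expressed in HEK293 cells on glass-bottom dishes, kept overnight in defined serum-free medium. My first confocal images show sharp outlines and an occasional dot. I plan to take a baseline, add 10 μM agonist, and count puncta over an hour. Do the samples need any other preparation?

No, your plan is fine as it stands. Extra preparation matters when NTSR1 is imaged in acute brain slices, where cutting probably releases neurotensin and sends receptors inward before the first image. Such slices are recovered in 1 μM SR48692, which is removed at imaging. Your receptor is in HEK293 cells in defined medium, with no cut neural tissue to supply that peptide, and the sharp outlines agree with an intact surface pool. An antagonist would only add a washout step.

Move the dishes into warm imaging buffer and let them settle. Choose moderately expressing cells, record a starting stack, and add your 10 μM PD149163. Image at least every 15 minutes for the hour, keeping laser power and detector settings constant. Treat parallel dishes with vehicle to reveal any changes due to handling or bleaching.

Count vesicle-sized puncta with one fixed threshold, express each cell's result relative to its starting value, and repeat on independent cultures. A few initial dots are normal, and a rise beyond vehicle can be read as agonist-induced internalization.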